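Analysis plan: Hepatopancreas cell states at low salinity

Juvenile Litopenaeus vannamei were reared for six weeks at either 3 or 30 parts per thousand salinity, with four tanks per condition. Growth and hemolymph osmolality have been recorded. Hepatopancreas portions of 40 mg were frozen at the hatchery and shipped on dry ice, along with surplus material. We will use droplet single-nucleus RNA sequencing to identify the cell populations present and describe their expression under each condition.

Nuclei will be isolated with no detergent and no lysis incubation. Because freezing followed by thawing in buffer already liberates nuclei from this organ, conventional Tween-20 extraction risks degrading them beyond use.

Each portion will thaw on ice in 1 mL of approximately 75 mM NaCl, 5 mM Tris-HCl (pH 7.5), 0.5 mM CaCl₂, 11 mM MgCl₂ and 0.01% BSA. Disruption will total two minutes, comprising one minute of mincing and 30 seconds each of P1000 and P200 pipetting. Sequential 40 µm and 20 µm filtration will remove debris. After a 1 mL rinse with the same buffer, we will add 3 mL of wash (the same salts with 40 U/mL RNase inhibitor), centrifuge at 500 g for five minutes at 4°C, and resuspend in 800 µL of wash.

These settings are not established optima, so surplus tissue will be processed and stained first. Sequencing will proceed once nuclei appear free, intact and largely clear of debris. Blebbing will prompt gentler handling, and only visibly trapped nuclei will justify further disruption.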